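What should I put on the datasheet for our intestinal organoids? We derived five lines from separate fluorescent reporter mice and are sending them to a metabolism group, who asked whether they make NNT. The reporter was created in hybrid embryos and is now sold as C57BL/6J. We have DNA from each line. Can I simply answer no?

Transgenic lines founded on mixed backgrounds can retain intact Nnt under a C57BL/6J label. K18-hACE2 is an example, where neither Jackson sourcing nor in-house backcrossing guarantees the deletion. Your reporter may or may not be similar, so check before answering.

Genotype all five lines by PCR that tells the deleted allele from the intact one. Expect full-length NNT wherever an intact copy is present, and none where both copies are deleted. List each result separately from the vendor's strain name, and write "unknown" for anything untested.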